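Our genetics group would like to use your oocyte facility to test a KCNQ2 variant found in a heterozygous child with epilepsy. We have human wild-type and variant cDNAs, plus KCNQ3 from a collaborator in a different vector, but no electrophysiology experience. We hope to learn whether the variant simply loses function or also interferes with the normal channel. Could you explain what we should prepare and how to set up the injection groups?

The key experiment is to mimic the heterozygote and compare it with a half dose of wild-type KCNQ2, keeping KCNQ3 constant. If adding the variant pushes the current below that half-dose level, it is interfering with normal subunits.

Please have all three plasmids fully sequenced and send us the maps. Different vectors are fine, provided each has a T7, SP6 or T3 promoter before the insert and a unique restriction site after it. Linearize each, make capped RNA with the matching polymerase, and add a poly(A) tail if the template lacks one. Check integrity on a gel, measure concentrations and store small aliquots at −80 °C. Prepare wild type and variant side by side from the same backbone, since unequal RNA quality can look like a variant effect.

I would use five groups, injecting 50 nL per oocyte. The first four each receive 5 ng of KCNQ3, together with 5 ng of wild type, 5 ng of variant, 2.5 ng of each, or 2.5 ng of wild type only. The fifth receives KCNQ3 alone to define the background, and we would also keep some water-injected controls. Run a wild-type dose series first, because the comparison only works if halving the RNA clearly reduces the current. If it doesn't, scale everything down.

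Plan to inject about twenty oocytes per group and record from eight to ten after two to four days, repeating with three frogs. Two-electrode voltage clamp will give current size, voltage dependence and opening and closing rates, with amplitudes normalized to the same day's wild type.

A mixture matching the half dose suggests simple loss of function, while one clearly below it indicates a dominant-negative effect. Some KCNQ2 epilepsy variants increase function, so also look for larger currents or opening at more negative voltages.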